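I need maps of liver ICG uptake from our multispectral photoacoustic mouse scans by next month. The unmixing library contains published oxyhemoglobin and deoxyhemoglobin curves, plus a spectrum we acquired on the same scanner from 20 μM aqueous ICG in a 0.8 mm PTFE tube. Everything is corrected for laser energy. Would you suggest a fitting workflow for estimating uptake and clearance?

Your maps depend on that ICG curve, so validate it before fitting. ICG in water collects on PTFE and probably aggregates, evening out its two bands and moving its maximum redward by something like 20 nm. A distorted reference can misassign signal between dye and hemoglobin.

Reopen the tube images and look for a ring. Then rescan with water and absorbance-matched copper and nickel sulfate in identical tubes. Average each tube including its wall, subtract background, and multiply by A_copper(λ)/S_copper(λ), copper's cuvette absorbance over its signal. If nickel reproduces its cuvette spectrum while ICG alone is hollow and shifted, retire your curve.

A peak at 800 nm does not rescue it. Albumin-bound ICG also peaks there, but the shapes need not agree. Nor should you slide the curve back, because the shift is too poorly characterized.

Try ICG in serum, perhaps in different tubing, and accept it only with a filled cross-section and a match to its own cuvette spectrum. Then unmix and fit the liver time course.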